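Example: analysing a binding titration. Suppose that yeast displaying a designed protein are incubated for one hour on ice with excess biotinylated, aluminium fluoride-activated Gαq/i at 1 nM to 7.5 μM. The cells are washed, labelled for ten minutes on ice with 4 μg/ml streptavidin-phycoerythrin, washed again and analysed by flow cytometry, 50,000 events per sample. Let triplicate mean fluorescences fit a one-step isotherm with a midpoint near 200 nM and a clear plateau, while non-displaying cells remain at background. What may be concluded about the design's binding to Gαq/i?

A saturable signal that is absent from non-displaying cells indicates binding that depends on display of the design. With Gαq/i in excess, ligand depletion should not set the midpoint. The main question is whether fluorescence measured after washing still reflects occupancy at the end of the incubation.

Some complex will dissociate during washing and labelling, and for a 200 nM interaction the loss could be large. However, first-order dissociation removes the same fraction at every ligand concentration when samples are handled alike. It therefore lowers the plateau without moving the midpoint. Distortion requires occupancy-dependent retention, for example through rebinding or streptavidin bridging neighbouring ligands. These effects are possible on a crowded surface, but streptavidin arrives only after free ligand has been removed, and a good one-step fit gives no sign of strong distortion. A shift of a few fold is conceivable, whereas turning nonspecific sticking into this clean curve is unlikely. Tethering itself creates no avidity during incubation with a monomeric soluble ligand.

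Incomplete equilibration on ice is the other consideration. With a rough association rate constant of 10⁴ to 10⁵ per molar per second, a 200 nM interaction approaches equilibrium near its midpoint with a time constant of about four minutes or less. One hour would be inadequate only with association nearer 10³ per molar per second, which is unusually slow. In that event, the true affinity would be tighter than it appears.

The design can reasonably be said to bind aluminium fluoride-activated Gαq/i saturably, with an apparent dissociation constant of about 200 nM on yeast at ice temperature. That is a sound working estimate, although a precise solution constant would need a measurement with purified proteins. Selectivity for the activated state, or over other Gα subunits, would require the corresponding comparison titrations.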